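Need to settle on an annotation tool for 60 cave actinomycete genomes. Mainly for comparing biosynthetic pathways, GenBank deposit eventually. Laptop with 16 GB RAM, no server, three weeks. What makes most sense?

I'd use Bakta with its light database, then antiSMASH for the pathways. Both run within 16 GB on Linux, macOS or WSL. Run one genome at a time and budget up to an hour each for the pair, so a few days altogether. Give antiSMASH the unannotated FASTA files with `--genefinding-tool prodigal`, since it inherits any omissions in a supplied annotation. Prokka, for example, drops genes that overlap even a doubtful tRNA. Then group the clusters into families with BiG-SCAPE, including the MIBiG references, and inspect interesting families with clinker, checking apparently missing genes with tblastn.

The alternatives suit slightly different needs:

- Bakta's full database names more proteins, but needs much more disk space and adds nothing to cluster detection here.
- PGAP is best for the deposit, but is heavy for your laptop. Submit the assemblies as FASTA and ask NCBI to run it.
- Galaxy Europe offers Bakta and antiSMASH for free if installation or disk space becomes a problem.

Take two genomes through the whole process first, then keep software and database versions fixed. Aim to finish annotation in week one, leaving two weeks for comparison. Record which clusters touch contig edges, since broken PKS and NRPS clusters inflate pathway counts.

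Register your BioProject and BioSamples now, and use unique, stable strain and contig names. Bakta, antiSMASH and PGAP will differ in locus tags and some gene calls, so you'll want to match genes by coordinates and strand later.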